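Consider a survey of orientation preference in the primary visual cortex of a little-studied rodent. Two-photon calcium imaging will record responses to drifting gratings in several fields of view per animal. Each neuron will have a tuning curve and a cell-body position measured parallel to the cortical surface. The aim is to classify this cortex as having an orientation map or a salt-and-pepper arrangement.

Choose coordinates to suit the claim. When a topographic ICA grid is offered as a likeness of V1, it needs an additional plot at receptive-field centers, because its domains disappear in visual space. Here the positions belong to neurons in real tissue, and the distinction between mapped and salt-and-pepper cortex is defined on the cortical surface. The customary analysis answers the question directly.

Select responsive, reliably tuned cells and correct for neuropil contamination, which can make neighbors look alike. Plot each cell at its cortical position, using a cyclic color scale for orientation modulo 180°. For each pair, take the smaller angle between their preferences, from 0° to 90°, and average these differences in bins of cortical distance. Compare the curve with those obtained by repeatedly shuffling preferences among cells within each field. Check for consistency across animals.

With adequate sampling, classify the cortex as mapped if nearby cells share preferences that change smoothly across domains, and as salt-and-pepper if preferences are intermixed and the curve stays near the shuffled level.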